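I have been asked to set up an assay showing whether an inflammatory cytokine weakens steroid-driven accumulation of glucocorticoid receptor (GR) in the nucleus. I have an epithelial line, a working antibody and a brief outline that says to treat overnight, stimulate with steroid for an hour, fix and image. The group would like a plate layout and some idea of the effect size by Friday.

My first question is what the cells are sitting in during that last hour. I would normally make up the steroid in fresh medium, but that takes the cytokine away. I would be assuming that an effect which builds slowly also fades slowly, and that does not follow.

For IL-1β and dexamethasone in lung epithelial cells, I should expect nuclear GR to drop by roughly 30% if overnight exposure continues through the challenge. With only the overnight part, or only the final hour, I should expect little change. So I will list both media for every protocol I consult, and take numbers only from those that match mine.

My main arm must get cytokine again with the steroid. Around it I need steroid only, pretreatment only and co-treatment only, plus vehicle and cytokine without steroid. All wells get the same medium changes.

For each independent run, I will divide nuclear intensity by the steroid-only value and multiply by 100. Then I will estimate (continuous − pretreatment only) − (co-treatment only − steroid only) across runs. Below zero means the exposures together inhibit more than their sum.

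Could dimmer nuclei just mean less receptor? That could be part of it, so I will keep nuclear and cytoplasmic values separate and measure total GR. I cannot rely on mild depletion to preserve a deficit after washout, though. If the group wants to know about persistence, I will stagger the gap before the steroid.

A positive result will need immunoblots of fractions, a cytokine titration and receptor blockade, using 1 µg/mL IL-1 receptor antagonist for IL-1β. I will also measure several genes, because GILZ or DUSP1 could look normal while FKBP51 induction falls.

On Friday I should say that my estimate has a narrow basis and that other cytokines or longer exposures may leave lasting effects. I will interpret a flat washout arm only if the continuous arm drops.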